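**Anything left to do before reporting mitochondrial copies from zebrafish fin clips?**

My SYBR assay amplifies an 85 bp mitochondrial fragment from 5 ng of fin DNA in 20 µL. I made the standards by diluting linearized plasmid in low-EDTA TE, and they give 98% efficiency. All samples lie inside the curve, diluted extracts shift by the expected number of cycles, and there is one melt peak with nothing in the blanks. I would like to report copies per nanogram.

Use your standard curve as it is and report the numbers. Fit Cq against log10 of the standard copies, calculate each unknown as 10^((Cq − intercept)/slope), and divide by the 5 ng you loaded. Average the technical replicates for each fish before summarizing across animals.

There is a situation in which plasmid in plain buffer makes a misleading calibrator. With long SYBR products, roughly 350–720 bp, wells containing hardly any DNA can amplify less efficiently than genomic samples. The copy estimates then come out too high even though the curve looks fine. For those assays, it makes sense to add about 0.05 ng/µL of non-target DNA to the whole master mix and compare efficiencies from individual wells.

Your product is only 85 bp, and short amplicons gain little from that addition, so there is no reason to repeat the plate. Your dilution check has also addressed inhibition, and the melt and blanks support a specific product. In your methods, state the amplicon length, standard range and efficiency, and mention that the plasmid was linearized.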